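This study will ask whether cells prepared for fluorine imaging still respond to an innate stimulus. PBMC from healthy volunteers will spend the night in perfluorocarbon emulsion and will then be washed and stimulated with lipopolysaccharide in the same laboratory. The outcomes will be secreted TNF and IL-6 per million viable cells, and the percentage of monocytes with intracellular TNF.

Monocyte input will be established before cytokines are interpreted. Under some conditions that include shipping, overnight perfluorocarbon labeling lowers the CD11b+CD14+ share of human PBMC roughly tenfold relative to unlabeled culture, with little change in viability. Our cells will not travel, but we will allow for the same effect until we have tested for it. Wells matched on viable cells could hold unequal monocyte numbers, which could be mistaken for altered responsiveness.

Each donor will supply labeled and unlabeled cultures, harvested identically. Before stimulation, aliquots will receive counting beads and stains for viability, CD45, CD11b, CD14, HLA-DR and CD33. The monocyte gate will not depend on CD14, because reduced staining alone cannot show that cells are gone.

Initial acquisition will assume 5% of the unlabeled CD11b+CD14+ frequency. Assuming a 10% baseline, 2,000 such events require 2,000 ÷ (0.10 × 0.05), or 400,000 live CD45+ singlets.

If monocyte counts match across donors, secretion will be compared as planned. If labeling lowers them, we will size cultures from the measured yield and report monocytes per well beside every cytokine value.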